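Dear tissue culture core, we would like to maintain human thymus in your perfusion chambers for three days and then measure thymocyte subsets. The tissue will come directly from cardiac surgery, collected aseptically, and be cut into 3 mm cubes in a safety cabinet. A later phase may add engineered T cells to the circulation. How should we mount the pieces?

Contamination is most people's first concern with primary tissue, but aseptic collection from a sterile site makes it a minor one here.

We would focus on the fact that most of your sample consists of cells with no firm attachment to its scaffold. Perfusing such material can gradually empty it. Thymocytes spill readily from cut surfaces, so your yields could fall, and uneven escape could pass for a change in development.

Tonsil loses cells in standard collagen sponges, probably for this reason, and shows better retention and viability in agarose. We can only suspect that thymus will follow, so we suggest trying both mounts on your first donors.

For the gel arm, set four cubes in 300 µL of 0.5% agarose at 40 °C, without sponges. Perfuse in 10 mL of medium at 1 mL/min. On day three, determine what fraction of all recovered cells is still in the tissue, and compare viability and subsets with fresh pieces. If agarose does better, keep it for the later phase. CAR T cells enter embedded lymphoid tissue sparsely and deplete B cells in about two days, but confirm entry into thymus by sectioning.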